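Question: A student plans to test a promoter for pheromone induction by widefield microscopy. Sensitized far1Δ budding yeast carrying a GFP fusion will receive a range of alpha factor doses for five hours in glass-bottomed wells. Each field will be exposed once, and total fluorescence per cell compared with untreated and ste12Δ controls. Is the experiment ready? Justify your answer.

Model answer: Photobleaching is the obvious concern, but single exposures make it negligible.

The weakness is that a treatment with cell-wide effects is judged by a product several steps removed from the process of interest. A change in any intervening step gets credited to that process. Thus DTT can seem a poor trigger of organelle recycling, probably because it inhibits the tag cleavage used to detect it.

Here the intervening step is protein accumulation. Pheromone gives sensitized cells roughly three- to fourfold more reporter, whichever promoter drives it, even without Far1. Because this is dose-responsive and Ste12-dependent, an unregulated promoter would satisfy every planned control.

The student should first add two constitutive reporters at the same locus, plus reporter-free cells for background subtraction, at every dose. In cytometry, the correction is to divide fluorescence by side scatter. Estimated cell volume might substitute in images, but must be shown to bring the constitutive fold changes near one. Induction should be claimed only if the test promoter clearly exceeds those controls and mRNA measurements agree.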